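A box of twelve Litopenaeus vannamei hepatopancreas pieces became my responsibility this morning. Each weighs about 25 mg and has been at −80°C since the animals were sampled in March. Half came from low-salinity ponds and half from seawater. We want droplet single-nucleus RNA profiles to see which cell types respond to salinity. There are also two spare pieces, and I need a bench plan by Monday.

My habit would be to mince for ten minutes in Tween-salt-Tris. But this tissue releases its nuclei as it thaws in buffer, so the Tween would act on bare nuclei and could leave them unusable. RNase and protease inhibitors should not be expected to stop that. I will leave out both the detergent and any lysis incubation.

Each piece will go straight from dry ice into 1 mL of ice-cold buffer containing about 75 mM NaCl, 5 mM Tris at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. I will mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Straining at 40 µm and then 20 µm should remove debris that could block the chip. After rinsing with 1 mL of buffer, I will add 3 mL of salt-Tris wash containing 40 U/mL RNase inhibitor, spin at 500 g for five minutes at 4°C, and resuspend in 500 µL of wash.

The evidence is only qualitative, so I will first stain a preparation from a spare piece and look for smooth, intact outlines.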